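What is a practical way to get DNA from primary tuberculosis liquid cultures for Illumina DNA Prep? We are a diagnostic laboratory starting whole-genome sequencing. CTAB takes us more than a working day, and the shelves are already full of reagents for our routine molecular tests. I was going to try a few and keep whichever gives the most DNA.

Yield can pick the wrong winner. Xpert sample buffer may read high, yet its extracts fail library preparation even after further purification. Reasoning from chemistry misleads too. GenoLyse uses denaturing alkali, which sounds fatal for tagmentation, but with clean-up it can deliver CTAB-like mapping and depth.

If you stock it, try it first. Use heat-killed cells after a saline wash and DNase treatment, and lengthen the 95°C incubation to ten minutes. Clear the lysate at 21,000 × g for ten minutes. To 190 µL, add 19 µL of 3 M sodium acetate plus 1 mL of cold absolute ethanol. Leave it at −20°C for an hour, spin cold for ten minutes, wash with 70% ethanol and dry. Resuspend in 20 µL of water and do a 1:1 AMPure XP clean-up.

Screen every candidate with a mycobacterial PCR of approximately 600 bp. A missing band warns of failure, although a band guarantees nothing. Let the libraries and reads decide, even when A260/230 looks poor. Failure rates are not established, so validate on individual cultures, including weak ones.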